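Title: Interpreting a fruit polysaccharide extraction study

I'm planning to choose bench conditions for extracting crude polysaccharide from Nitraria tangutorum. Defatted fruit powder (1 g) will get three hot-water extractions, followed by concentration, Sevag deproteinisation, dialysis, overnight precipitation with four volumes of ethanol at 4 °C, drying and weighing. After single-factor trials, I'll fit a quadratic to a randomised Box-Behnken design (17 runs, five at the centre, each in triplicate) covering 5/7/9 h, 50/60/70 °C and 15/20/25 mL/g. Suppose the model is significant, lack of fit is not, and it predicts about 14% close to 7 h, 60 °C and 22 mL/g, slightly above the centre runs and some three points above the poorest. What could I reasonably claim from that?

Let's start with what lands on the balance. We are weighing material that survives deproteinisation and dialysis and then precipitates in ethanol, which can include some residual protein, pigment and ash. Could those create the trend? Three points on a 1 g sample is 30 mg, about a fifth of the best yield, so contamination would have to vary considerably with the extraction conditions. Dialysis removes most free sugars and salts, and every run gets the same cleanup. Since our stated target is crude polysaccharide, the remaining impurities are part of the defined product.

Next we ask whether handling losses or uneven drying could draw a false surface. A few milligrams of variation is plausible, but randomisation keeps drift from lining up with the factors, and the five centre runs measure that scatter. A significant model without significant lack of fit suggests that the 30 mg spread is real and that a quadratic describes it adequately.

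Then we look at how sharply we have located the peak. The prediction lies well inside the design, where the model is well supported. However, it is only slightly above the centre runs, so the advantage of 22 over 20 mL/g may be smaller than our error. That tells us the top is broad, which is convenient at the bench and unsurprising after single-factor trials chose the centre.

We can reasonably claim that, for this powder and workup within the tested ranges, about 7 h, 60 °C and 22 mL/g gives a near-maximal crude polysaccharide yield of roughly 14% of defatted powder, about three points above the poorest conditions tested. We would adopt those settings and call 14% a prediction until a confirmation run reproduces it. The claim concerns crude yield, with purity and activity left to separate measurements.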